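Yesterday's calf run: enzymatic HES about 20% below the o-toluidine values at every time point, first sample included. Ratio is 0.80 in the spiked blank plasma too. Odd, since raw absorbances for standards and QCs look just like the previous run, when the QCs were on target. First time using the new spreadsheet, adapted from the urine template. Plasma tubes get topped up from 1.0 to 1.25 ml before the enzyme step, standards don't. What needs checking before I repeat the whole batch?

Check the spreadsheet for a missing dilution factor. Topping up from 1.0 to 1.25 ml leaves exactly 0.80 of the concentration, and your standards don't get that dilution. With unchanged absorbances and the same ratio in spiked plasma, this almost certainly needs only a recalculation.

Follow one plasma result from absorbance to final concentration by hand. The value read from the curve should be multiplied by 1.25 once, alongside any other dilutions. Look for a factor left at 1 from the urine template, or a formula pointing to the wrong cell. Then paste the previous run's absorbances into the new sheet. If those plasma QCs now come out 20% low, you have confirmed that the sheet is responsible.

If the factor is already there, compare the standard concentrations, units and any glucose to HES conversion with the old sheet. Only if both sheets agree would I return to the bench, running fresh standards and a spiked plasma through both methods.

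Once corrected, keep the batch if the QCs and spike meet your usual limits, and record the change. Giving the starting and final volumes their own labelled cells, with the formulas locked, will help stop it recurring.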